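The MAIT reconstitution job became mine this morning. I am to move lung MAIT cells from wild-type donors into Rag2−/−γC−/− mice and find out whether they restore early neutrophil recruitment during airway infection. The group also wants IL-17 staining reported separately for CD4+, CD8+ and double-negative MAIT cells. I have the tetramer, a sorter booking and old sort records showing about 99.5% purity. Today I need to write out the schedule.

That purity only describes the day of injection. In hosts without lymphocytes, a trace of conventional T cells can become roughly a tenth of the T cells in two weeks. They could make IL-17 and recruit neutrophils, so I need a cleanup after transfer.

My hesitation about anti-CD4 and anti-CD8 is that two of my requested subsets carry those molecules. However, expression does not tell me what will be missing once the graft has expanded. A short, early course leaves conventional T cells undetectable, while MAIT frequency ends up only slightly changed and all three subsets persist in roughly normal proportions. Nobody knows why, but it means I can keep the full analysis.

My schedule will be as follows.

1. I will prime donors by our usual bacterial protocol and collect lungs seven days later, since naive mice yield too few cells.
2. I will sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, record the subset split and inject 10^5 intravenously per host.
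3. On days 2 and 5, I will give 0.1 mg of each antibody intraperitoneally. There will be no maintenance doses.
4. I will start the infection no sooner than day 14.

The support for subset preservation is limited and descriptive, so I will first pilot treated against untreated recipients. Tetramer-negative T cells should vanish with treatment, and the subsets should resemble those in the input and untreated mice. I need absolute MAIT counts, because removing contaminants raises the MAIT percentage by itself. If CD4 or CD8 staining disappears, I will rule out masking by leftover antibody before calling it cell loss.

The main experiment also needs hosts given antibody without cells, in case treatment affects neutrophils. If anyone wants different clones, more doses or an earlier harvest, I will repeat the pilot.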